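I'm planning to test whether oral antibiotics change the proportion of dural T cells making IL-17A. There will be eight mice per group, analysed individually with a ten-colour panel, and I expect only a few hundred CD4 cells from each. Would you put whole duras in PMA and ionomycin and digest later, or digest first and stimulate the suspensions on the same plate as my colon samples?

Think about the condition your cells will be in when you ask them to work. Anything drastic done just beforehand can set off a response that lowers their survival or output. People who put plasmids into primary blood vessel cells meet this problem: expression is poor, probably because the incoming DNA itself triggers a defence that suppresses it.

Your drastic step is enzymatic dissociation, which probably makes hours of strong stimulation harder to tolerate, though that explanation is untested. You can't afford the losses. A 10% result from 100 surviving cells carries about three percentage points of counting error, enough to obscure a modest antibiotic effect, and selective death could bias it too.

I'd stimulate the duras whole and digest afterwards, which one lab reports gives substantially better viability, without quantifying it. Use RPMI with 10% serum, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A for four hours at 37°C. Follow with 30 minutes in 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Keeping brefeldin A in the digest is sensible, if untested, because its block is reversible. Leave the colon as suspensions, and reverse the order only for dura.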